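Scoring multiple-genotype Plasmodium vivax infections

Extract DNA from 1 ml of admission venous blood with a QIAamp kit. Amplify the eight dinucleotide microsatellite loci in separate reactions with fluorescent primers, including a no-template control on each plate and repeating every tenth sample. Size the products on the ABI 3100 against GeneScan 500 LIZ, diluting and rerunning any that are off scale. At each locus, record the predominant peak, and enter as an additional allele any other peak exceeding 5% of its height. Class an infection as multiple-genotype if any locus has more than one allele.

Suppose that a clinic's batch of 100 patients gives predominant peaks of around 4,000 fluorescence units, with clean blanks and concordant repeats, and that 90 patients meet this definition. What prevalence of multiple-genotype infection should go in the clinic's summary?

No prevalence should go in the summary yet. The 90% figure is likely to be a substantial overestimate, and the traces need rescoring.

The difficulty is stutter. Polymerase slips when copying dinucleotide repeats, so a single allele gives a main peak accompanied by smaller ones, chiefly two and four bases shorter. The first of these commonly reaches some tens of percent of the main peak's height. With a predominant peak of 4,000 units, the 5% rule accepts anything above 200 units, which ordinary stutter will readily exceed. Since one extra peak at any of eight loci is enough, almost every single-genotype infection could be classed as multiple.

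The controls do not protect against this. Blanks contain no template to produce stutter, and repeats agree because slippage is reproducible. Diluting off-scale products leaves the ratio of stutter to parent peak much the same. Mixed infections are common in P. vivax, so many of the 90 may be real, but this rule cannot identify which.

Return to the stored traces and require a minor allele to exceed a more conservative threshold, conventionally a quarter or a third of the predominant peak. Stutter can exceed even that at some loci, so peaks in stutter positions must also stand clearly above the ratio expected for that locus and allele length, ideally measured with single-genotype DNA or cloned alleles. Exclude peaks one base from the main product that arise from incomplete addition of the terminal adenine.

Report the rescored proportion with its confidence interval and the calling rule, noting that stricter scoring will miss some scarce genotypes. Until then, the entry should read "pending reanalysis".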